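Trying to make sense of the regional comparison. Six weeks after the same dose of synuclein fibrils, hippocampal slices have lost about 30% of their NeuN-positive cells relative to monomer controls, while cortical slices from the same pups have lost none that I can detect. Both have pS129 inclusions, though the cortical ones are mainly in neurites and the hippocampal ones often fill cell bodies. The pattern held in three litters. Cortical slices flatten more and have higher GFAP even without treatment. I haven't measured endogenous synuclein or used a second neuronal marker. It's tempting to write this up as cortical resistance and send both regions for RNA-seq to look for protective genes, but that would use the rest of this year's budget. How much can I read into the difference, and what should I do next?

You have a reproducible regional difference, but I wouldn't call it resistance or fund the sequencing yet. The cortex may simply have developed less pathology. I would check these explanations in order:

1. Cortical neurons may express less synuclein, which would slow seeding and fits the mainly neuritic inclusions. Blot untreated slices from both regions at seeding age, normalizing to a neuronal protein, and quantify the fraction of neurons with somatic pS129.
2. Culture differences may mask loss. Flattening distorts density, gliosis may limit fibril access, and vulnerable cortical neurons may already have died in controls. Compare untreated counts at seeding and six weeks, counting through the full depth, and check uptake with labeled fibrils.
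3. Stressed hippocampal neurons may have lost NeuN without dying. Confirm the loss with HuC/D and a nuclear stain.

Start by staining any spare fixed slices, which is quickest and cheapest. Then run cortex at a higher dose, perhaps threefold, and out to eight or ten weeks, with matched monomer controls.

If cortical neurons survive a comparable somatic burden for a comparable time, resistance becomes credible. Sequence then, before cell loss, and test the region by treatment interaction, since a direct comparison would mostly reveal regional identity and gliosis. Meanwhile, freeze slices for RNA and report greater hippocampal NeuN loss under these culture conditions.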